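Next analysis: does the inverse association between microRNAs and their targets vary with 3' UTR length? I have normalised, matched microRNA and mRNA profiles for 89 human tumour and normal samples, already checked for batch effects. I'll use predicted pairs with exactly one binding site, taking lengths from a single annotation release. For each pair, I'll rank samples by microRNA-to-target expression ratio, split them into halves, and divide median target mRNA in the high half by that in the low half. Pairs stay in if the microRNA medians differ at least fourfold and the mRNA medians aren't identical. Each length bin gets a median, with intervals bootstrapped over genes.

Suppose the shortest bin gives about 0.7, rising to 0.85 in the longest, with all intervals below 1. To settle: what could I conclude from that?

I could conclude nothing yet about repression or its dependence on UTR length, because this procedure gives values below 1 even for unrelated microRNAs and mRNAs.

The target is the denominator of the ranking ratio. Samples with low target expression therefore tend to land in the high half, and I then measure that same low expression as the outcome. When the mRNA varies appreciably relative to the microRNA, this could easily produce 0.7. The fourfold filter favours variable microRNAs, which reduces the bias without removing it, and bootstrapping only puts intervals around the biased value.

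The trend is also unsafe. If short-UTR genes simply vary more across samples, their ratios will fall further below 1 without any extra repression.

I'll rank by microRNA abundance alone and recompute. As a null, I'll shuffle microRNA sample labels within tissue type and tumour status, rerunning all filters and summaries. A length trend exceeding that null would support a length-dependent inverse association, although direct repression would still need an experimental test.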